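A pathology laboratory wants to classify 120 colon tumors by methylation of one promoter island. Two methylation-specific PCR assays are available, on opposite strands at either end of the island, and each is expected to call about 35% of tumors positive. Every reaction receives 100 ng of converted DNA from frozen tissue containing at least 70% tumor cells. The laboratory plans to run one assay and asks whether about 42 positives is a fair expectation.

The answer follows from how a positive result arises. Suppose a fraction f of tumors is methylated, and a reaction from such a tumor receives an average of m intact methylated templates. Under Poisson sampling, it receives at least one with probability p = 1 − exp(−m).

One assay therefore detects a fraction fp. Two assays on separate regions and strands draw different molecules, so together they detect f[1 − (1 − p)²]. Subtracting gives the second assay's gain, fp(1 − p).

When m is around one or less, as it can be in scarce, fragmented urine DNA, that gain is large relative to what one assay finds. The combined forecast should then start from independence, with a modest discount.

Here, however, each reaction receives 100 ng of mostly tumor DNA. At 3.3 pg per haploid genome, that is roughly 20,000 tumor genome equivalents. Even if only a few percent amplify, p is effectively one and the sampling gain vanishes. Any remaining disagreement would have other causes, such as patchy methylation or assay error. The laboratory should run one validated assay and expect about 42 positives.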